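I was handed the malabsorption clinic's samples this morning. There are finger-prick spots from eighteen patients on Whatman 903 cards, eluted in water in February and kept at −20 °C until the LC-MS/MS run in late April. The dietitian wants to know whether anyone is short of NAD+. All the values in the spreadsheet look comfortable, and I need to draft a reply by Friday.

I can't clear anyone yet. Although NAD+ drops on paper, it can roughly double, or nearly triple, in frozen water eluates, probably through surviving enzymes. A deficient patient could easily read normal. That gain is too variable to correct, so I'll request new spots on guanidinium-coated cards, refrigerate them and elute promptly with labelled standard. Before freezing, I'll add two volumes of acetonitrile. Either the coating or the solvent should stop the gain. Evidence in patients is lacking, so I'll check that stored aliquots, including low ones, read 85–115% of fresh.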